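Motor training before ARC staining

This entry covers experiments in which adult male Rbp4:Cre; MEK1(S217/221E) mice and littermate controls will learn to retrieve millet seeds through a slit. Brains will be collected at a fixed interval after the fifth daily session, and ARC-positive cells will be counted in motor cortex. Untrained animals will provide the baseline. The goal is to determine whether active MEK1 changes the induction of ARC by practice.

1. Do not use the standard restricted diet. Anecdotally, these mutants can become sick and die on it, and a 90% weight limit is not a proven safeguard.
2. Record weight, condition and survival during free feeding at testing age, and set humane endpoints. Illness might arise even without fasting.
3. Remove food only 2-4 hours before a single daily 5-minute session, starting with 2 hours in healthy mice. Both genotypes learn over five days this way, though whether more mutants survive is undetermined.
4. Fast all groups identically, including untrained mice, so that ARC differences cannot be put down to different schedules. Return food afterward.
5. Check weight, condition and reach counts every day, because sickness or scant practice could alter ARC induction.
6. Weigh livers at brain collection. Rbp4:Cre also recombines there, and mutant livers are enlarged, although their role in the deaths is speculative.
7. Continue to collection if the mice stay well and reach readily. If mutants sicken at any stage, stop fasting them and call the veterinarian.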